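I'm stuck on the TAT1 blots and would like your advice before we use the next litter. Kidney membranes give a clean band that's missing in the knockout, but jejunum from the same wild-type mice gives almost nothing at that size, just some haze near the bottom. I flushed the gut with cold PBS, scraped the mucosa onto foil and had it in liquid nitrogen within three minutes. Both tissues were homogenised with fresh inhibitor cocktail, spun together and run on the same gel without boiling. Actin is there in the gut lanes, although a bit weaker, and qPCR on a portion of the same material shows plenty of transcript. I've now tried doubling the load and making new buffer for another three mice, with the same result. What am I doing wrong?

My best bet is that pancreatic proteases are digesting TAT1, and I'd switch from scraping to releasing intact villi with cold EDTA. Scraping probably mixes damaged cells with enzymes that survive flushing and freezing, then overwhelm the cocktail during the membrane prep. The haze and weaker actin both fit. Isolating villi is slower, but lets you wash those enzymes away before lysis.

Before using the litter, mix kidney membranes with leftover jejunal homogenate and hold them for your usual prep time and temperature, alongside kidney in buffer alone. Loss of the band in the mixture confirms proteolysis.

Then compare adjacent segments from one mouse, flushed thoroughly with cold PBS containing inhibitors. Open one, gently wipe off the mucus with a coverslip, and shake 1 to 2 cm pieces through three changes of cold PBS. Rock them for 30 minutes at 4 °C in calcium- and magnesium-free PBS with 2 mM EDTA and inhibitors, shake the villi off into fresh PBS and wash them twice, keeping them cold. Freeze the other segment intact and grind it under liquid nitrogen. Make membranes from both, supplementing your cocktail with 1 mM fresh PMSF and 0.1 mg/mL soybean trypsin inhibitor. As a fallback, put some frozen powder straight into 2% SDS with 8 M urea, still without boiling.

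If the kidney band survives mixing, blot your low-speed pellet, since mucus can drag membranes down with it. Confirm any recovered band against knockout jejunum.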